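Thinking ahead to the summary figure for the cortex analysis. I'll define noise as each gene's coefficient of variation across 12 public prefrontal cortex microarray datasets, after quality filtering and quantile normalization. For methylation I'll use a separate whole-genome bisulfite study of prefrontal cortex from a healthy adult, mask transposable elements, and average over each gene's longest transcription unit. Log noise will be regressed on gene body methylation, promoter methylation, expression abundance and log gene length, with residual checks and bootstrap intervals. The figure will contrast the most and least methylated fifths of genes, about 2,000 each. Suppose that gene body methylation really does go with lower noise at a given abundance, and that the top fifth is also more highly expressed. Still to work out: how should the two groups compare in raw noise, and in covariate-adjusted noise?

Let's imagine that the figure turns out wrong despite clean residuals and tight intervals. What could those checks have missed? One candidate is the single methylation donor, because resampling genes says nothing about variation between people. But we are averaging many CpGs over whole transcription units, and those averages are very similar among healthy adults in the same tissue. Another donor would swap some genes near the cutoffs, whereas erasing our contrast would take wholesale reshuffling of two groups of 2,000. We should expect slight dilution at most.

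The other candidate is abundance. Dim genes have higher coefficients of variation on arrays, so some of the raw gap will come from the top fifth being brighter. That could be a substantial share, but it is what our adjustment addresses, and the residual checks should reveal any serious curvature left over.

So we expect the most methylated fifth to have lower raw noise, because its methylation association and its higher expression point the same way. After adjustment it should still be lower, most likely by a smaller margin, unless length or promoter differences strongly offset the abundance contribution. The distributions will probably overlap considerably even if their means are well separated. For the adjusted panel, we should subtract only the fitted abundance, length and promoter terms from log noise, keeping the gene body term in. Residuals from the full model would remove the very difference we want to display.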